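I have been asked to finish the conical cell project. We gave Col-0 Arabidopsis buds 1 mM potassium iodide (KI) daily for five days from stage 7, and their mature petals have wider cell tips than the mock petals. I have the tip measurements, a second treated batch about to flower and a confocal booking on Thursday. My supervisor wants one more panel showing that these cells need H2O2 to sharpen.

An H2O2 stain alone would seem to settle this, but repeated KI also raises the superoxide signal in mature petals. The wide tips could come from either change or both, so I need two dyes.

I will split each group's stage 14 sibling petals between 40 µM dihydroethidium (DHE) for superoxide and 10 µM CM-H2DCFDA for H2O2. Both take 30 minutes in 50 mM phosphate buffer, pH 7.4, with three washes after CM-H2DCFDA. I should set DHE gain on KI petals, which may saturate at mock settings, and CM-H2DCFDA gain on mock. With settings locked, I will image the middle of the adaxial blade.

For each dye, I will subtract background and divide treated by mock intensity. I expect DHE above one and CM-H2DCFDA below one. Results from other labs are mixed, so I must check that in our plants. I will also start a 5 mM n-propyl gallate group, which should dim DHE. If KI brightens it, my legend will report both changes without claiming which one widened the tips.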